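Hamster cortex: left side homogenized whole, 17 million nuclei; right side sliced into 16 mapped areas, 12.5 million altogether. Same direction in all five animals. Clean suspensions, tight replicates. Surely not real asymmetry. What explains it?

My best bet is cumulative loss from slicing and subdividing. Small losses from cutting, trimming and transferring many pieces probably add up, and the sum can fall short by a quarter or more even with no washes or visible loss. Tight replicates wouldn't reveal it. Nuclei also stay on the pestle, tube walls and tips, or in discarded supernatant. Use a small homogenizer, pool two rinses with each sample, use BSA-coated plastics, and count before any spins, measuring the final volume.

Next is mismatched anatomy, since mapped areas may omit end pieces, white matter or piriform cortex included on the left. Match the boundaries and count all offcuts as a seventeenth sample. Less likely, small pieces are being overground, so stop as soon as the clumps disappear.

Check the weights, if you have them. If the pieces sum to about a quarter less than the intact side, suspect missing tissue, though small pieces also dry quickly. Similar weights point to processing. To test that, run piece-sized aliquots of a counted left suspension through the full small-sample routine. Comparing ground and unground aliquots separates damage from transfer loss, but misses losses during slicing. If doubt remains, process both sides of a spare brain whole, and reverse the sliced side in another.

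If the boundaries match, divide each animal's intact total by its sliced sum (1.36 here) and multiply its areas by that factor before averaging. Check that the five factors are similar, and report them with the raw counts. This assumes symmetric hemispheres and equal proportional loss, so it can't repair extra loss from particular areas or cell types.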